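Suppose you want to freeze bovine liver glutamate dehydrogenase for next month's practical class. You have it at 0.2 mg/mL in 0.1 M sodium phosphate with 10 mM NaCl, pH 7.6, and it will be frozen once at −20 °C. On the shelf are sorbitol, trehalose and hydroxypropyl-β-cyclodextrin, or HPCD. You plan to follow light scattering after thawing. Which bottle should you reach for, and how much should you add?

An aggregate that has stopped growing gives a steady signal, however much protein went into making it. With 1 mM HPCD, your trace will be beautifully flat and nearly all your enzyme will be lost. Micron-sized particles are there before you start recording, and they dominate the scattering.

So you must ask how much protein sediments. Freeze a dose series, including zero and that trace-flattening dose, then thaw and centrifuge. Divide each supernatant's absorbance at 280 nm by that of a matched sample you never froze, and subtract the result from one. That is the precipitated fraction, and until you have it, you don't know your recovery.

Now the ranking changes. HPCD looks much the stronger by scattering, but at 50 mM you should expect to lose about a third, whereas 50 mM sorbitol prevents the loss. HPCD takes 75 mM, and trehalose takes 200 mM. Those doses belong to these conditions, and some other proteins do benefit from submillimolar HPCD or polysorbate 80.

For your class, use 50 mM sorbitol and confirm the thawed enzyme's size and activity.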